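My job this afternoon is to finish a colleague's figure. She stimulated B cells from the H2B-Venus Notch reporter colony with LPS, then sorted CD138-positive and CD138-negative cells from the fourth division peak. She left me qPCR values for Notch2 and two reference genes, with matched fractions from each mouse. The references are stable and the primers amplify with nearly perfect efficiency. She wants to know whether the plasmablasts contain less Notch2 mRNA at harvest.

The readout here is endogenous RNA, and Venus played no part in the sort. I would worry if I were inferring signaling history from fluorescence, because differentiating cells are more often dim at equal division number, and many Hes1-high marginal zone cells start dim. Neither affects this measurement.

I can use the ordinary calculation. I will subtract the mean reference Ct from the Notch2 Ct, then subtract each mouse's CD138-negative value from its CD138-positive value. I will test those ΔΔCt values against zero and plot 2^(-ΔΔCt) as relative expression at harvest.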